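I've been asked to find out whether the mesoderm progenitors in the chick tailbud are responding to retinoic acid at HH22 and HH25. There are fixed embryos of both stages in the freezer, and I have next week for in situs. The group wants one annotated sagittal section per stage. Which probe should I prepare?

Most people would reach for RARβ, and I nearly wrote it down. But it barely colours the late chick tailbud even with signalling under way, so I could wrongly call these cells unresponsive. A strong trunk signal would only reassure me about the probe. Crabp2 marks these progenitors clearly, and its tailbud staining generally weakens when retinoic acid receptors or synthesis are inhibited. It won't give me concentrations, but I only need locations. I'll make the Crabp2 probe, stain both stages together and annotate from that.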